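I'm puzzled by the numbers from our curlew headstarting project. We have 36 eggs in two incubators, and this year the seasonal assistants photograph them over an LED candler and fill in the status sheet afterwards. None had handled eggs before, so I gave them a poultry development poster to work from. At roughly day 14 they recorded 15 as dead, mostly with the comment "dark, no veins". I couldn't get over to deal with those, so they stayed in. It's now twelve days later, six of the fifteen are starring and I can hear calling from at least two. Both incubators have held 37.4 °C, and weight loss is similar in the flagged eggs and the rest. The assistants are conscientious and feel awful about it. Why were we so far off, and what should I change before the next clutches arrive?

The poster almost certainly misled them. Curlew shells are pigmented enough to hide veins and blood rings, and by day 14 a healthy embryo blocks much of the remaining light, so "dark, no veins" can describe a normal egg. Scoring from photos also loses movement and faint vessels. A better cue is the air cell's border, which tends to stay sharp in life and blur as dead or infertile contents break down. Nothing here suggests an incubator fault, and you can tell the assistants that the method let them down.

Move the starring eggs to hatching conditions, and keep the other nine going until several days past their due date unless they smell or weep. More may well be alive.

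Before the next clutches, I'd make these changes:

- Candle first at days 6 to 8, looking for a growing shadow, in full darkness with a foam collar around the light.
- Score with the egg in hand, lit from the blunt end, looking for a sharp, smooth air cell border, movement or vessels.
- Record "alive", "can't tell" or "suspect". Unreadable eggs are "can't tell", and a blurred border is "suspect" only after about day 12.
- Remove eggs only after two checks several days apart and an experienced second opinion.
- Try an Egg Buddy heart monitor on unreadable eggs. A pulse confirms life, but its absence doesn't prove death.
- Use weights only to manage humidity, since dead eggs lose water too.

Ask the assistants to build the replacement poster from this year's photos of eggs that hatched. The border cue is unproven in curlews, so first have them score it blind, checking against outcomes and each other.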